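A conditional knockout is meant to leave a mouse gene working until the enzyme Cre removes it. In one Atf4 allele, however, the DNA inserted to permit removal already disrupts splicing. Control mice with two copies lack the protein without ever receiving Cre, so deletion seems to accomplish nothing.

An inactive analogue is meant to reveal a drug's incidental toxicity. But PIR3.5, the control for the kinase inhibitor IPA-3, can be the deadlier of the pair in certain leukaemia cells, for reasons unknown. The supposed background then exceeds the entire signal.

In each case the comparator produces the outcome itself. If it equals the treatment, the effect vanishes, and if it exceeds the treatment, the effect turns upside down.

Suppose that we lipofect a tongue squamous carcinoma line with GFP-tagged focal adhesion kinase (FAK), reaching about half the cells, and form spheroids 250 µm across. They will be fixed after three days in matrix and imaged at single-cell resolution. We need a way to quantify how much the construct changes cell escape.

Each specimen offers a ready-made reference population, but one that has spent days inside the treated culture. Whatever that exposure does to it will be deducted from the answer. The GFP-negative cells stand where the Cre-free mice stood, nominally normal but possibly showing the phenotype.

How far they shift can only be learned by observation. With FAK, largely qualitative imaging puts most escaping cells in the negative group, so the arithmetic resembles that of PIR3.5. A construct that promotes escape would be reported as restraining it.

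The baseline must therefore be a separate culture given GFP alone, with similar spheroid size and transfection efficiency. Divide detached cells by cells counted for the whole population, the positives and the negatives. From each fraction subtract its counterpart in the control, using differences because the control may shed no cells at all.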